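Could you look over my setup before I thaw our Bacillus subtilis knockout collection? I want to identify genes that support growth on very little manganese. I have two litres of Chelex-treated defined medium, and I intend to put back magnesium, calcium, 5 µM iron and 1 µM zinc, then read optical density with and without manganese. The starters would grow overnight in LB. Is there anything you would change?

Yes, leave out the iron and zinc as well. Even 1 µM iron can rescue a manganese-sensitive mutant, so your recipe could make it look normal. Restore only 1 mM MgCl₂ and 100 µM CaCl₂, grow the starters in that medium, and dilute 1:100. Compare mutants with wild type unsupplemented and with 1 µM manganese, iron or zinc separately. Keep strains that manganese rescues, even if iron does too. Then confirm specificity by checking that deleting the manganese importers worsens the defect. Evidence for this masking is limited, so let your iron wells show whether it applies.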